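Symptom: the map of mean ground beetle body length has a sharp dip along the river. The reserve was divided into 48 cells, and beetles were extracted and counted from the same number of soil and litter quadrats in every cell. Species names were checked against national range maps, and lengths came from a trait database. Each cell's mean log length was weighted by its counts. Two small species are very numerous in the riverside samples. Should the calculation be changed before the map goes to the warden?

Keep the calculation. Abundance weights cause trouble when they are guessed from something like total population divided by range area, which can make a locally rare species dominate a cell. Treating all species equally is often more accurate then. Here, however, every cell has its own counts, collected with equal effort, so the weights describe the beetles living there. Continue with Σnt/Σn, where n is the cell's count of a species and t is its log length. Report the dip, which reflects the many small beetles beside the river.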